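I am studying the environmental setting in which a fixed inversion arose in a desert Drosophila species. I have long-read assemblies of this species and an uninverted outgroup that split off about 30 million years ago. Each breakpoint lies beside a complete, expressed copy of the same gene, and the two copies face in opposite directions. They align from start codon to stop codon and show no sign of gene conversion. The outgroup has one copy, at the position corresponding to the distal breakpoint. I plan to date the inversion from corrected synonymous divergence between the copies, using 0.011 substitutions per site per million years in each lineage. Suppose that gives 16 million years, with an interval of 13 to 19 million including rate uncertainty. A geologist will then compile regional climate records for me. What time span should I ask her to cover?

Synonymous divergence dates the moment the two copies began evolving separately. At your rate, 16 million years corresponds to about 0.35 substitutions per site between them, which is well within the range where correction is workable. Gene conversion would make them look too young, but you see no sign of it. Long reads make a false duplication unlikely, and your interval already allows for uncertainty in the rate.

Did the duplication and the inversion happen together? They can, when staggered chromosome breaks are repaired so that the same stretch is left in opposite orientations at both ends. In that case your clock dates the inversion. But a gene can also be copied to a distant site first, with the inversion arising later through exchange between the copies or between repeats beside them. Both histories leave two opposed copies in your species and one in the outgroup. A split 30 million years ago is too early to distinguish them, and intact, expressed genes could have been maintained for a long time before any rearrangement.

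Exchange between the genes themselves is easiest while they are still very similar, which would favour a fairly short delay. Breakage or recombination in neighbouring repeats has no such restriction, however, and your breakpoints lie beside the genes. Copies made 16 million years ago could therefore flank an inversion only five million years old. Fixation supplies no useful minimum age, since it can occur quickly on this scale.

That uncertainty runs mainly toward the present, and your interval does not include it. Records confined to 13 to 19 million years ago could lead you to connect the inversion with a Miocene climate that had ended long before it arose.

Ask her to cover 19 million years ago to the present, and describe your estimate as an approximate maximum age. The inversion may well be close to that age, but I would not tie it to a particular climatic episode unless the junction sequences show that one event produced both changes.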